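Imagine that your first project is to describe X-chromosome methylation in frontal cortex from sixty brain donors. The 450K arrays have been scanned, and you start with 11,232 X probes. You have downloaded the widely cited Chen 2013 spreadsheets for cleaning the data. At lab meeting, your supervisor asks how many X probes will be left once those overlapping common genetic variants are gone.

You may be tempted to borrow the whole-array percentage and predict over a thousand losses. Yet that polymorphism spreadsheet will remove none, because it has no sex-chromosome entries. Its cross-reactive partner covers X and Y, so even sharing a publication guarantees nothing. Look up each listed probe's chromosome in the manifest and count, one list at a time. Read a zero on X as missing coverage, with the affected probes still in your data. Then switch to a recent annotation and count again. For variants above 1% frequency, tell your supervisor to expect around 150–180 losses, leaving about 11,050 before other filters.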